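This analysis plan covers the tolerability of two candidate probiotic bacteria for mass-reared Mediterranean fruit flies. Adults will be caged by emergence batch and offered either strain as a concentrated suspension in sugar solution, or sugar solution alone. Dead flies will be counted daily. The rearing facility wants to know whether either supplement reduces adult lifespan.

Tolerability will be judged in cages given continuous, separate sterile water. When a dense suspension is the only drink, water restriction can shorten life unequally across strains, making a benign one appear harmful beside controls that drink clean solution. Every treatment will also have matched cages without water, because support for this effect is slim and comes from mosquitoes. We will report median lifespan with water minus that without, and test the strain-by-water interaction, adjusting for cage and batch. Gut counts will show whether water also reduced bacterial load.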